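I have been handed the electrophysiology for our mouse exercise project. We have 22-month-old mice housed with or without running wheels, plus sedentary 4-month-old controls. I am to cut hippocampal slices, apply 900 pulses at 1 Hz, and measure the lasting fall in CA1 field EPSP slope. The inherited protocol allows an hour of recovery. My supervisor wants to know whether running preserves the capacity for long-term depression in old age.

An hour worries me. In rat slices, this depression needs several hours to emerge fully, and aged tissue needs longer. Even on identical schedules, my old mice could look impaired, and running could seem protective merely by shortening the delay. I will aim to start trains 5–7 hours after dissection, spreading times evenly among the three groups. That figure comes from one laboratory's rats and may not suit mice, so I will first graph depression against time since dissection for each group, then compare capacity only where all three curves have plateaued.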